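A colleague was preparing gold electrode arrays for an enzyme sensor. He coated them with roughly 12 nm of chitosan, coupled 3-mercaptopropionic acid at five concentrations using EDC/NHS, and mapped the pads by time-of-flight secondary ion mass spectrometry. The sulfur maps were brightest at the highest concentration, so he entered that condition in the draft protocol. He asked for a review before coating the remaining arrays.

Picking the brightest map could send the most damaged electrodes into production. Chitosan this thin is merely adsorbed, and surplus thiol appears to replace it on the gold. A stripped pad can therefore be rich in sulfur, whichever instrument detects it.

The mechanism is inferred, but he can test for coating loss directly. He should repeat the series on flat gold coupons, confirming pH 6.5 after all additions to exclude acid dissolution. Alongside them he needs buffer-only, EDC/NHS-only and thiol-only controls.

The deciding measurements are dry ellipsometric thickness and XPS gold content. Thickness below the buffer control, together with increased Au 4f, marks detachment. Gold thiolate near 162 eV in the S 2p spectrum also disqualifies a condition, but its absence clears nothing, because the film begins to go before that peak emerges.

Only intact coatings should be ranked. For each, he should calculate total sulfur × the fraction near 164 eV, then adopt the lowest concentration where that product stops climbing. A week in the sensor's working electrolyte will show whether film and thiol last.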